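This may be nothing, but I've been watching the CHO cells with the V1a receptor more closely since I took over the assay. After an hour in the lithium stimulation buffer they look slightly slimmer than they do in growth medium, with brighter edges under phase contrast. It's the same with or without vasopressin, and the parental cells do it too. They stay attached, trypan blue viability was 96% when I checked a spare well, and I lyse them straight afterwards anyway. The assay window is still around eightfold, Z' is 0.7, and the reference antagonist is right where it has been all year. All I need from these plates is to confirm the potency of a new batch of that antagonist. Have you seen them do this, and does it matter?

I haven't watched cells at a bench myself, but what you describe sounds like a normal response to the buffer, and it doesn't matter for your potency check. CHO cells commonly draw in a little when moved from growth medium into a serum-free salt solution, and the lithium chloride can add some osmotic shrinkage. A slightly retracted cell is taller, which gives it a brighter halo under phase contrast.

Your own observations cover the things that could have mattered:

1. The change happens without vasopressin and in the parental cells, so it isn't caused by V1a signaling.
2. The cells stay attached and are 96% viable when you lyse them, so you aren't losing material.
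3. An eightfold window, a Z' of 0.7 and a stable reference potency show that the assay is performing as it should.

Go ahead with the protocol unchanged, since adjusting the buffer or timing would only weaken the comparison with your year of data. Run the new batch beside the current one on the same plate, with about ten threefold dilutions in duplicate or triplicate, matched solvent, and your usual preincubation and vasopressin concentration (typically near the EC80). Two or three independent runs with fresh dilutions are enough. Use your lab's acceptance limit, or, if there isn't one, look for IC50 values within about twofold and the same maximal inhibition.

When you make up the new stock, take the molecular weight and any purity or peptide content correction from that batch's certificate, because a different salt or hydrate can look like a change in potency. It's also worth adding a line to the protocol saying that slight slimming in stimulation buffer is expected, so the next person doesn't have to wonder.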